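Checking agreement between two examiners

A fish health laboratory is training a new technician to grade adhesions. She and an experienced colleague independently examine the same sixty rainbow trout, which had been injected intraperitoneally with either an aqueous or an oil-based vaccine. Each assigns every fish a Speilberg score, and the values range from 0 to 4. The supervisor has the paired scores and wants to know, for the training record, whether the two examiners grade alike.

First consider what the scores will be taken to mean. Low Speilberg grades can mislead when offered as evidence of vaccine safety in trout. Pigment counts only at grades 5–6 although it occurs without adhesions, and fluid and microscopic fibrin are not counted at all. Safety assessments must record these separately.

Here the conclusion concerns two people's grading of adhesions, so an ordinary agreement analysis is sufficient.

Cross-tabulate the paired grades, with one examiner in the rows and the other in the columns. Report the proportion of exact matches and the proportion within one grade. Then calculate weighted kappa with its confidence interval:

κ = 1 − (observed weighted disagreement / weighted disagreement expected by chance).

Linear weights make a two-grade disagreement count twice as much as a one-grade disagreement. Inspect the table as well, because an excess on one side of the diagonal suggests that one examiner scores higher. If agreement meets the laboratory's preset criterion, the supervisor can sign off the technician for adhesion grading.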